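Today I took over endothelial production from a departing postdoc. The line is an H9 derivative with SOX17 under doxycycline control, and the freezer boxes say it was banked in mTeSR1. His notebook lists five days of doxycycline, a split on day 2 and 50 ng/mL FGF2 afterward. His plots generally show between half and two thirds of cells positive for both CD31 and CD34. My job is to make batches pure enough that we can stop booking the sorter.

His FGF2 is already past the point of diminishing returns, so raising it would probably waste a month. What catches my attention is the freezer label. The medium that stem cells live in before induction influences how many convert, and cultures adapted to albumin-free E8 can approach 90% double-positive cells. Nobody knows whether albumin itself is responsible.

I will thaw a vial with Y-27632 overnight, let it recover, and divide it between E8 and mTeSR1. No minimum adaptation period is established, so I will try three passages. Both cultures will then receive Advanced DMEM/F12 with GlutaMAX, ascorbic acid and 500 ng/mL doxycycline, keeping his five-day exposure, his lower-density split and his FGF2 schedule.

From day 5 through day 8, I will measure CD31/CD34 and VE-cadherin alongside controls that omit doxycycline or FGF2. Support for the switch comes from only one embryonic line, so this matched comparison will decide it for ours. If E8 wins, I will rebuild the bank from adapted cells.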